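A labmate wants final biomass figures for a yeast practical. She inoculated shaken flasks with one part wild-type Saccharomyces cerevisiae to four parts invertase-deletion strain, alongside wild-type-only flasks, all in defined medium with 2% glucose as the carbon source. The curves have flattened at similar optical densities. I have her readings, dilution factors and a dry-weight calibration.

Four non-producers per producer would concern me if the sugar had to be split by shared invertase. Dependence on a secreted enzyme can let non-producers slash everyone's yield. Reports differ between systems, with some mixtures catching up or doing better, so on sucrose I would test ratios and sugar concentrations out to plateau.

These flasks contain glucose, though, which both strains import without help. Similar yields make sense. I will subtract blanks, multiply by the dilution factors, convert to dry weight and send her the means and spreads.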